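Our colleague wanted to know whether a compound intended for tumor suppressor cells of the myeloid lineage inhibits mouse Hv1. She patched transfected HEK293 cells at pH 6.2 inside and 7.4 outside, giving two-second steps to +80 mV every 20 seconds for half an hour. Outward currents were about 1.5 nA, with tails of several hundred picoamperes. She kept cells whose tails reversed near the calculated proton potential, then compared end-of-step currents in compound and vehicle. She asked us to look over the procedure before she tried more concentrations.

The procedure is sound, and she should continue with it. Her acceptance rule would cause trouble in tiny, fragile cells, such as monocytic suppressor cells fresh from a tumor, where the whole current is often below 100 pA. Residual leak then rivals the tails and drags apparent reversal toward zero, so genuine recordings get rejected. Such cells also seem to tolerate long steps badly. They call for individually leak-corrected ramps, with identity established by pH response and a reference blocker.

Her transfected cells, however, pass 1.5 nA through half an hour of stepping. A few picoamperes of residual leak will barely move the reversal of tails that large, so requiring a value near the predicted −70 mV is reasonable. Steps also reveal activation kinetics, helping her distinguish block from slowed gating.

At each new concentration, she should wait for a plateau, divide the end-of-step current by its baseline, and compare that fraction with time-matched vehicle. Remeasuring reversal in the compound will show whether it has changed internal pH.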